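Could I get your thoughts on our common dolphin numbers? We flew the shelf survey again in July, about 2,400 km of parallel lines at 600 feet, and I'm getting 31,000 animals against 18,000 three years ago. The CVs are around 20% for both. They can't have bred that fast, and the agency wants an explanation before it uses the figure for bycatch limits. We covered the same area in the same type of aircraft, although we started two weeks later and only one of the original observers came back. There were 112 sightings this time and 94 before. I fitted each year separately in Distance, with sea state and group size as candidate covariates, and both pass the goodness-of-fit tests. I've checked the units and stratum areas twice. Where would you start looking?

I'd start by splitting the estimate into encounter rate, effective strip width and mean group size for each year. With similar effort, sightings rose 19% but abundance rose 72%, leaving a factor of about 1.45 from larger groups or a narrower fitted strip.

Group size is my first bet, since new observers count schools differently and a few big ones can dominate. Compare sizes by observer, rerun without the largest schools as a check, and calibrate against any photographs. Use the same size bias treatment in both years.

If the strip narrowed, compare distance histograms and the covariates selected. Observers who concentrate on the trackline or round angles can create a spike that still passes the fit tests. Fit both years together with common truncation, testing year and observer team as covariates. The teams may also miss different proportions on the line, which takes double-observer data to measure.

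New observers may also split loose schools near the line and lump distant ones, which mimics missed groups and inflates abundance even with a size covariate. Plot total dolphins per equal distance band for each year. If sightings fall while totals stay flat, and a few huge schools aren't responsible, compare years as strip transects over the shared flat range.

If the increase survives, movement onto the shelf is plausible, so compare sighting maps and sea temperatures.

Tell the agency that the difference is borderline anyway. The ratio is 1.7, with a 95% interval of roughly 1.0 to 3.0, so sampling error could explain much of it. Unless you find a bias, I'd offer an average of the two surveys, with its uncertainty, for the bycatch limit.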